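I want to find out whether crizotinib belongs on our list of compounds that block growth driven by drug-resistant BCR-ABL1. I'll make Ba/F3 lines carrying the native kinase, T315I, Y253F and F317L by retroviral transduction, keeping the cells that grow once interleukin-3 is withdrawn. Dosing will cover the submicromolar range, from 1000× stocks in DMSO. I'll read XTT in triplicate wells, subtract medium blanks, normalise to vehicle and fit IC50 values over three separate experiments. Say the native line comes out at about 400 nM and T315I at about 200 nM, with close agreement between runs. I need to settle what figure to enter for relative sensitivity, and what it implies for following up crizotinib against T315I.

The Ba/F3 assay was built around selective kinase inhibitors. It assumes that growth depends on the introduced kinase and that the drug affects little else at the doses used. Interleukin-3 withdrawal supports the first assumption, but crizotinib inhibits several kinases, and XTT cannot tell which target reduced the signal.

General toxicity could therefore mimic BCR-ABL1 inhibition. To explain these results, it would have to halve the signal at 200 to 400 nM and affect one line twice as strongly. Nonspecific inhibition of Ba/F3 growth is more likely at roughly a micromolar or above, and crizotinib can inhibit ABL1 itself. Toxicity may contribute at the highest doses, but it is unlikely to account for these midpoints. The 0.1% DMSO is low and matched.

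Separately selected lines can also differ in kinase expression and growth rate, which could produce a twofold difference that repeats in every run. This limits any claim that the mutation itself sensitises the kinase. It is much less likely to conceal the large resistance that T315I confers against imatinib.

The entry should be an IC50 ratio of 0.5 for T315I relative to native, meaning about twofold greater sensitivity in these lines. Crizotinib retains activity against T315I-driven growth and merits a provisional place on the list. Follow-up should confirm the target through reduced BCR-ABL1 phosphorylation and a shift to higher IC50 with interleukin-3, and should use independently derived lines before claiming a true preference for the mutant.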